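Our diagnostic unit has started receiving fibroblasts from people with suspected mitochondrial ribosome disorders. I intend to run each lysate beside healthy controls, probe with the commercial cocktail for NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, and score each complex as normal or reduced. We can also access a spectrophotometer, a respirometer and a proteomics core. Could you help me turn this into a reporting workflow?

Scoring those five bands alone could label a combined deficiency as isolated complex I deficiency and cast doubt on the correct gene. MT-CO2, despite its mitochondrial origin, can be preserved when complex IV is deficient, even in severely ill patients.

The essential change is to add two tests for every line. Measure respiratory chain enzyme activities on your spectrophotometer, and blot the nuclear-encoded subunit COX4. Its band, at roughly 17 kDa, lies close to NDUFB8, so it needs a second membrane or a different host species and fluorescence channel. If COX4 is your usual loading control, replace it.

Where resources allow, send whole-cell samples to the core with several controls. Display each subunit as log2(patient/control mean), arranged by complex and by large and small mitoribosomal subunit. A shared downward shift can uncover losses too slight for blots, notably in complex III. Expect complex II to be stable. A large-subunit defect may lower the small subunit too.

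Use four reporting categories for complex IV:

- It is deficient if activity falls below your reference range.
- Its abundance is reduced if MT-CO2, COX4 or the subunit group repeatedly falls below the control range.
- It is unaffected in these cells if activity and several subunits are normal.
- It is undetermined if normal MT-CO2 is all you have.

Confirm the gene's role by introducing wild-type cDNA or control vector into both patient and control cells. Patient/control ratios, calculated within each vector, should improve only with the cDNA. Measure maximal respiration and spare capacity, which may recover more clearly than basal respiration.

Never infer mildness or benignity from preserved MT-CO2, and comment on translation only after pulse labeling. This advice rests on few cases, so record both markers against activity to learn how each performs in your hands. Reports should note that cardiac and skeletal muscle may show greater defects.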